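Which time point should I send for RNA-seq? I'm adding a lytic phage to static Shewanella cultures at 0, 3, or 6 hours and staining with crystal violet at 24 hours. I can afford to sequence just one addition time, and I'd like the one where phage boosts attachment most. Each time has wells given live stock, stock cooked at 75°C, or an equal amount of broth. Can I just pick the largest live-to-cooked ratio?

Best answer: Pick using live/broth instead. Cooked stock can promote biofilm without infecting anything, so dividing by it could conceal the very response you want to sequence. Subtract blanks, average the wells, and work out live/broth for each addition time within each run. Then choose the time that is consistently highest above one. Plot cooked/broth alongside as a separate treatment. Experience varies among labs, and that plot will tell you whether your cooked stock is neutral. If its effect changes with addition time, your original ratios could select the wrong sample.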